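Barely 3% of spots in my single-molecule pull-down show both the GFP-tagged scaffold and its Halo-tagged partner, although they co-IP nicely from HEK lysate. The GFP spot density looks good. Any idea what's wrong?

My best bet is incomplete Halo labeling or a partner that dissociates after you dilute and wash. A co-IP can look convincing with only a few percent of the scaffold occupied, so also compare its bound fraction with the input.

The quickest test is to pull down a GFP-Halo fusion, labeled and imaged identically. Roughly half or more of its GFP spots should show Halo signal. A low result points to labeling or detection, while a good one points to the complex.

The causes I'd consider, in order, are these:

- The Halo tag is poorly labeled. Try fresh JF646 or JFX650 ligand at 200 nM for 30 to 60 minutes on cells, then wash. Titrate until the fluorescent band on a gel stops getting brighter.
- The complex falls apart. Dilute immediately before loading, wash briefly and image within minutes. If colocalization falls over time in fresh fields, dissociation is likely. Match your co-IP buffer, including any nucleotide or phosphatase inhibitors.
- Most of the scaffold has no tagged partner. Excess scaffold or competition from endogenous partner would do this. Transfect three to five times more partner plasmid than scaffold, and try capturing through the partner. Much higher colocalization in that direction suggests excess scaffold.
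- You are missing Halo spots. Image the far-red channel first, use an oxygen scavenger with Trolox, and register the channels with multicolor beads. Plenty of spots in both channels with little overlap makes registration the first suspect.
- The GFP spots are nonspecific. A lane without capture antibody should have about tenfold fewer spots. If it doesn't, use fresh PEG slides and block with BSA.

Estimate chance overlap by pairing images from different fields, since 3% could be entirely background.

If the interaction proves too brief, try mild crosslinking before lysis, or leave a few nanomolar labeled partner in the chamber and record binding events, which also gives you dwell times.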